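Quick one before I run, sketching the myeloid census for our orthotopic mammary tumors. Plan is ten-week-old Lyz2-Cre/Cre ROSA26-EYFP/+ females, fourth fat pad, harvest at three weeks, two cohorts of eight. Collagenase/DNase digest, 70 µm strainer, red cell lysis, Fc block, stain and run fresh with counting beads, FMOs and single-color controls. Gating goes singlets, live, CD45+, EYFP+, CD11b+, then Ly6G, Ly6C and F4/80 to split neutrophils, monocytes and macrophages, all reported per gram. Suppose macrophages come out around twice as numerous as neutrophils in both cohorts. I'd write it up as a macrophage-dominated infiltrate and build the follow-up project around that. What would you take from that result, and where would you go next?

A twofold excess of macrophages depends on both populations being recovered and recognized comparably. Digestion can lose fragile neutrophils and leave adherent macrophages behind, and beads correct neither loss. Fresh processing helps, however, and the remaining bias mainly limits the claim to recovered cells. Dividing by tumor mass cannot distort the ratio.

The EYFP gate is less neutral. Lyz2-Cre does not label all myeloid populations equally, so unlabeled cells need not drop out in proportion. How unequal would labeling have to be to explain the whole result? The observed ratio is the ratio among recovered cells multiplied by the ratio of their labeled fractions, so a twofold labeling difference is enough, and a larger one could conceal a neutrophil majority. Rates from healthy blood or spleen cannot exclude this. A three-week tumor may recruit immature neutrophils that have had little time to recombine or accumulate EYFP, even with homozygous Cre, whereas longer-lived macrophages have had more opportunity. Both cohorts would share that bias, so their agreement offers no protection.

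The result therefore shows only that labeled macrophages outnumber labeled neutrophils. Laboratories differ in the labeling they obtain, and it has to be measured inside these tumors. Recount neutrophils, monocytes and macrophages from all live CD45+ CD11b+ events without requiring EYFP, then record the EYFP-positive fraction of each. Both steps use the existing files. Describe the infiltrate as macrophage-dominated, and commit to that project, only if the excess survives the count by surface markers.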